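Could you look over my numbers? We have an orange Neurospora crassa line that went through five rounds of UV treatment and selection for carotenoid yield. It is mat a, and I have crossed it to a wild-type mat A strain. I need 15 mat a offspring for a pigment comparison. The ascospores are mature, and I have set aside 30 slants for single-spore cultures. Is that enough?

The usual calculation doubles the target because mating type segregates 1:1, but it assumes that both types survive equally. Five rounds of UV may have left translocations or harmful mutations that kill some spores. An allele linked to that damage can become scarce, however randomly you pick.

I cannot predict whether your cross is skewed, or in which direction, so measure it.

1. Heat-activate the spores as usual and raise 50–100 isolates, taking every germling on each plate regardless of vigour.
2. Type them against both testers, and calculate the mat a fraction, p, with its binomial interval. Include pale cultures, because the brightest may have a different ratio from the whole population.
3. Find the smallest n with np − 1.645√(np(1−p)) ≥ 14.5, which gives about 95% assurance of 15. You would need 70 viable isolates at p = 0.30, or 107 at 0.20. Use the lower confidence limit for caution.
4. Divide by your establishment rate to get the number of slants.

Pilot isolates count toward your target. Store spare spores until typing is finished.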